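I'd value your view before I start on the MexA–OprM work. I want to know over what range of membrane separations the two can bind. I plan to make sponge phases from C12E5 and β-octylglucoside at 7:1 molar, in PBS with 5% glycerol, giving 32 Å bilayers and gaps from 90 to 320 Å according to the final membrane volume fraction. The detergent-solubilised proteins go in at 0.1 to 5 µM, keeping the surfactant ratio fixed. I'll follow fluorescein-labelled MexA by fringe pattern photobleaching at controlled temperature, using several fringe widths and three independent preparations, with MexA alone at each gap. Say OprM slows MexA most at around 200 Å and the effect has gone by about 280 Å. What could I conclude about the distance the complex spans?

Your ruler is the spacing set by membrane fraction, so could the proteins shift it? At a 200 Å gap, the membrane occupies about 14% of the volume, roughly 0.3 M surfactant. Even 5 µM protein is only one molecule per 60,000 or so surfactants, and you're holding the surfactant ratio fixed. That's far too sparse to reset the average spacing appreciably.

So I'd trust the gaps. With MexA alone accounting for changes in diffusion with dilution, you could conclude that the complex bridges facing bilayers and spans roughly 200 Å between their surfaces. Because local gaps fluctuate, 280 Å marks where bridging becomes undetectable, and the optimum is your length estimate.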